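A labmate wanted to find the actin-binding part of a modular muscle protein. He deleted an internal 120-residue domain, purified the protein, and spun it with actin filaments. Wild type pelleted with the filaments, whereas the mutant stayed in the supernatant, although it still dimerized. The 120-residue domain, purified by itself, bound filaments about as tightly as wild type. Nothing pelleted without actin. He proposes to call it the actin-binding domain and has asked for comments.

He should go ahead and report it as the actin-binding domain. The time to doubt such an assignment is when it rests only on loss of activity after a large deletion. Removing that much protein can disable an intact element next door, even while a distant function such as dimerization survives. That situation calls for small deletions across the region and its flanks, tests of separate fragments, and same-length replacements to see whether a required segment merely supplies spacing.

Here, the removed piece binds by itself, about as well as the whole protein. That preparation contains no neighboring segment that could be doing the binding, and no flanking domains for a spacer to hold apart. Because the components are purified, he also has no intermediary partner to infer.

He can finish in the usual way, by plotting the bound fraction against actin concentration, fitting the binding curves, and showing replicate variation alongside the controls without actin. The text can say that the domain is necessary and sufficient for filament binding in this assay. That claim needs no further constructs.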